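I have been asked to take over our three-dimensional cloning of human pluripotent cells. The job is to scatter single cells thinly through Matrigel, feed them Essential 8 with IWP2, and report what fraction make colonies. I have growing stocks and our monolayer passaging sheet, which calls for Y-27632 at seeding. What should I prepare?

That sheet assumes cells on a flat surface. Mine will sit alone in gel, in a medium without albumin, where many die even with ROCK inhibited. I would end up underrating the line.

So my seeding medium needs both 1% serum albumin (100 mg per 10 mL) and 10 µM Y-27632, with IWP2 kept at 2 µM. That should protect them about as well as 10% CloneR. It hasn't helped in everyone's hands, so I'll first count triplicate dishes given inhibitor only, albumin only, the pair, or CloneR.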